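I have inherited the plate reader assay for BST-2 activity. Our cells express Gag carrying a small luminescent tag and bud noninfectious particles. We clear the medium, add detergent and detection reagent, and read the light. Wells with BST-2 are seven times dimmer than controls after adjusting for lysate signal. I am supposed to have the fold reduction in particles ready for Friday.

What actually glows here? Any tagged protein does, whether packaged or free. With particles tethered, free tag could account for most of the light, so my sevenfold is probably a floor. The particle effect might be several times larger.

Not every lab finds such a gap, so I need to look. I'll spin equal volumes for three hours at 23,000 g and read input, pellet and leftover liquid, checking that the amounts balance. Friday's number will be control pellet signal over BST-2 pellet signal, with each adjusted for cellular Gag.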